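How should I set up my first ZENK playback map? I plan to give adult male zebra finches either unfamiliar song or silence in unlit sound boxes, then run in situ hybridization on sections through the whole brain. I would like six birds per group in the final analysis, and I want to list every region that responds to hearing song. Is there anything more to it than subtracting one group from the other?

Yes. Playback can make finches hop in total darkness, and hopping induces ZENK around the anterior song nuclei, lateral to HVC and RA, and in somatosensory areas and the cerebellum. A plain subtraction could put all of these on your list. The comparison you need is awake, still listeners against awake, still controls.

1. Start by filming about eight birds under infrared during matched 30-minute periods of silence and your song. Count movements blind to condition.

2. Choose a stillness rule and apply it equally to both groups. There is no established numerical cutoff.

3. If song changes movement and a fraction p stay still, allow about 6/p birds to keep six. Half or more may hop, though that figure comes from a passing observation in one setup, so use your own p. At one half, you need about twelve listeners. If birds move equally in both periods, match or adjust for movement.

4. During normal waking hours, let birds settle in darkness for 2–3 hours, then give 30 minutes of song or silence with the lights still off. Film both groups, and score movement before seeing any sections.

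5. Compare ZENK mRNA between the awake, still birds of the two groups, and analyze movers separately. Still listeners keep the induction in NCM, caudal mesopallium and fields L1 and L3, with no detectable increase in most movement areas. This costs animals and may favor less responsive ones. If everyone proves equally awake, silent and still, keep them all.

Don't take the shortcut of masking every movement area, because parts of the posterior lateral nidopallium and adjacent ventral mesopallium respond to both hearing and movement.

Put a region on your list when still listeners exceed still controls. If it rises only in movers, leave its function open until you have added a movement-only group.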